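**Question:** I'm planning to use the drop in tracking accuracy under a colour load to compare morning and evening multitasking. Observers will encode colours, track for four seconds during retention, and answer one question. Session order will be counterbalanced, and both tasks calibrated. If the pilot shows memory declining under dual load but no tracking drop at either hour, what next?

**Best answer:** Practice is unlikely to be masking a time-of-day difference, given your counterbalancing.

Notice instead that your measure comes from a task embedded in a longer one. Embedded tasks can stay intact while the surrounding task deteriorates, probably because they receive priority. Their scores then make poor gauges of the total strain.

Your tracking score is that gauge. Any extra evening difficulty might drain into colour errors, and you would abandon a useful comparison.

Even with calibration and a single response, tracking during retention can conceal its own cost. Repeat the pilot with both tasks starting together, using about 1.2 seconds of colours and ringed targets. After the motion, present the dot probe and colour probe together, and only then disclose which randomly chosen one needs answering. Whether the hour matters remains open, so calculate both tasks' costs at each hour, as logit(single accuracy) minus logit(dual accuracy).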